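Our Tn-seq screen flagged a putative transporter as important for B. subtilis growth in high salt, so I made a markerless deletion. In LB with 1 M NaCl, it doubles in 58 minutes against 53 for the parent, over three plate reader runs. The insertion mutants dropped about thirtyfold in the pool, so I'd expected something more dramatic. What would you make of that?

Those results may agree better than they seem to. At 58 versus 53 minutes, the mutant loses about 0.09 doublings per parental generation. That compounds to roughly threefold over 20 generations and thirtyfold over 57, so first work out how long your pool grew. A long, serially passaged screen could be fully explained, provided the five-minute gap holds in each run and disappears in ordinary LB.

If the screen was shorter, I'd consider these, in order:

- Doubling time misses part of the defect. A longer lag, death after salt upshift or lower yield would all deplete a mutant. Reexamine the whole curves, and take viable counts before and after upshift using the screen's medium and aeration.
- The defect depends on competition. A transporter that scavenges something scarce, such as compatible solutes from yeast extract, matters more when neighbours are consuming the supply. Try defined medium with salt, with and without 1 mM glycine betaine, to expose differences that LB hides.
- The insertions do something your deletion doesn't, usually disrupting downstream expression. Check whether depletion spans the gene in both orientations and whether downstream genes also scored. If it looks polar, test a knockout of the neighbour.
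- Less likely, the gene is still present. If you used plasmid integration and excision, a clone with the correct junction can carry a copy elsewhere, which could soften the phenotype if expressed. Check by PCR with both primers inside the deleted sequence, using the parent, water and an unrelated locus as controls.

The most useful next experiment is a direct competition. Mix mutant and parent 1:1, with and without 1 M NaCl, in three independent cultures, and copy the screen's regime. Three 1:100 passages give about 20 generations if you need a default. Measure the ratio at the start and each transfer by qPCR specific to each allele, or use a neutral marker swapped between strains.

A steady decline matching your growth rates means a modest, real defect, while a steeper one points to competition or recovery after transfer. A single early drop suggests salt shock. If the deletion holds its own, rebuild one insertion mutant and test that. If it loses only in salt, complement it at amyE, and you have a validated hit.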